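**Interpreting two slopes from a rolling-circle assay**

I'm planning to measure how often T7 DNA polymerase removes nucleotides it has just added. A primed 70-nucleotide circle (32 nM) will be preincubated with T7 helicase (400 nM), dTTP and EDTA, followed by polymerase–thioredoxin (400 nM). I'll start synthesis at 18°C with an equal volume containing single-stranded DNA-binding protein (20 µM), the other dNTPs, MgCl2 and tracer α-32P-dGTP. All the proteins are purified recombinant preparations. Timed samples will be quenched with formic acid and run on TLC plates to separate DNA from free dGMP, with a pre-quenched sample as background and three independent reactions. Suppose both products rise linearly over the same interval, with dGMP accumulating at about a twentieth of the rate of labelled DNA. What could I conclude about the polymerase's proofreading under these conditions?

Let's start with what makes labelled dGMP. The α-phosphate enters DNA with the nucleotide and leaves with it on excision. Helicase hydrolysis of dGTP gives dGDP, which our TLC should resolve, and the pre-quenched sample removes dGMP already in the tracer.

Could a contaminating nuclease supply the signal? It would have to release mononucleotides at 5% of the synthesis rate, at 18°C, from a strand coated with binding protein whose 3′ end is occupied by polymerase. That is a lot to ask of a trace contaminant. Attack along the growing product would also tend to curve the dGMP trace upward, whereas we see two straight lines. The polymerase's own vigorous exonuclease is much the likelier source, and an exonuclease-deficient version should leave dGMP near background if we want confirmation.

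Now, if excision only removed errors, we would expect roughly one event per ten thousand additions or fewer, which would barely register here.

So we can conclude that about one in 21 incorporated G residues, roughly 5%, is removed again, and that nearly all of those were correctly paired. This measures the nucleotide cost of proofreading under these conditions. It doesn't give the error rate or the number removed per exonuclease visit.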